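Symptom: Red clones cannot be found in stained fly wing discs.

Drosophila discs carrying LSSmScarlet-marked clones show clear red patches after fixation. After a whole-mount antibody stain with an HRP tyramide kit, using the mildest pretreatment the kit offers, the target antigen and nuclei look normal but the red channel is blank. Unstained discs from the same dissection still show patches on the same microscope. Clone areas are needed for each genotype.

Likely cause: Check whether the pretreatment was a peroxidase block containing H₂O₂. A 15-minute room-temperature soak at just 0.3% can quench LSSmScarlet completely, so the clones are probably present but dark.

Remedy: Stain fresh discs with that soak omitted, and replace HRP detection with a far-red fluorescent secondary. Raising the laser power cannot reveal fully quenched protein. Changing to LSSmScarlet2 or LSSmScarlet3 is no solution, as both are also vulnerable, and even mCRISPRed may lose about half its signal. No safe lower dose has been established.

If amplification is essential, try it unblocked, and assess endogenous activity in discs given tyramide without the HRP conjugate. Develop briefly, since the reaction buffer also holds a little peroxide. For discs already treated, a validated anti-reporter antibody from a different species than the first primary may reveal the clones, provided the epitope is intact.

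Verification: Losses in fixed discs are not well characterised. Record the same clones before and after the revised stain at matching settings, with buffer-only discs for reference. Take the after-to-before ratio of background-subtracted brightness, and make sure dim clones keep their outlines.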